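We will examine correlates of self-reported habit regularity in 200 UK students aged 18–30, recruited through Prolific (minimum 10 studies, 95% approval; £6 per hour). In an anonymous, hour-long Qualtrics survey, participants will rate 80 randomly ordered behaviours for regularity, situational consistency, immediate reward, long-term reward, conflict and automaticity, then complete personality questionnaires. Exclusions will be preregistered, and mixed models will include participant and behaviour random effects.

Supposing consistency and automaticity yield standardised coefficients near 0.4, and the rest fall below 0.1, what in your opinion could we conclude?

A mixed model of these ratings estimates how regularity varies with each predictor, holding the others constant and allowing for overall differences among participants and behaviours. With about 16,000 ratings per measure, coefficients near 0.4 should be clearly distinguishable from those below 0.1.

An hour of repetitive online rating could produce some careless answers. However, random responding would generally weaken associations, while habitually choosing one part of the scale would be largely absorbed by participant intercepts. Carelessness would have to be widespread and oddly selective to create two strong predictors while leaving three weak. With screened participants, preregistered exclusions and random behaviour order spreading fatigue across items, it is unlikely to explain this pattern.

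You could conclude that, among these students, situational consistency and automaticity are the main independent correlates of self-reported regularity, of those measured. A standard deviation increase in either accompanies roughly 0.4 standard deviations more regularity. Immediate reward, long-term reward and conflict add little once those two are accounted for. These are associations among ratings, so causal direction remains open.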